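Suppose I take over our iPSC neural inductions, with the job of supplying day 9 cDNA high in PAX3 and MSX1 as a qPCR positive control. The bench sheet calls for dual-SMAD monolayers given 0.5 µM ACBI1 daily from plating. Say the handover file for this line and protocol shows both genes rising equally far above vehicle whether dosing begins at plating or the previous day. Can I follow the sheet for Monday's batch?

The start time is the one thing that makes me pause. In H1 cells, ACBI1 begun at induction leaves PAX3 and MSX1 at control levels despite rapid BRG1 loss, while a start 24 hours earlier raises them. But the handover file already answers that question for my line, my protocol and the two transcripts I need. Both starts work equally well, so pretreatment would gain me nothing for this readout. On Monday I'll add compound or vehicle at plating, renew it daily, and collect RNA on day 9 as written.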